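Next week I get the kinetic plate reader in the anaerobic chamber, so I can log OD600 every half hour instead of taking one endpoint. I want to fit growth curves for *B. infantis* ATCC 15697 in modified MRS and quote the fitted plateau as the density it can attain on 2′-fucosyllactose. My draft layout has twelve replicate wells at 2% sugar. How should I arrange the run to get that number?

I need to spread the wells across sugar concentrations: 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%, keeping the base medium constant. A fitted plateau is still a final OD, and this strain's final OD peaks at 0.4–0.8%, then declines. However well I fit the 2% curves, I should expect them to undershoot attainable OD by nearly half. Simply going very low won't do either, since 0.2% gives less still. I'll run triplicates for 72 hours, confirm the endpoints after resuspending, and quote the plateau near the peak with its concentration.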